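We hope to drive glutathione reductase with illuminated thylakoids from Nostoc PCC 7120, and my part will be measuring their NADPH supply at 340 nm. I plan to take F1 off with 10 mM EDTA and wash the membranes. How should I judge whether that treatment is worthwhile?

The absorbance rises as captured light drives NADP⁺ reduction, so lost antennae can hide the benefit of uncoupling. Stripped Synechocystis thylakoids at 50 µmol photons m⁻² s⁻¹ gain merely a third or so, and replenishing their phycobilisomes then about doubles the rate. Nostoc may respond differently, but I'll begin there, adding phycobilisomes (18 µg phycocyanin, 9 µg allophycocyanin) per 5 µg chlorophyll in 1 mL, and pelleting after 20 minutes of darkness at room temperature. I'll check rates before and after, and judge stripping against unstripped membranes replenished identically.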